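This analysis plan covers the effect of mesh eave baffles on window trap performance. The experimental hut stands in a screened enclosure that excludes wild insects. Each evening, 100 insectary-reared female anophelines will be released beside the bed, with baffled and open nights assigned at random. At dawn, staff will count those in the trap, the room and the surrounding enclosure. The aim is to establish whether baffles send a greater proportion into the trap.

Where mosquitoes must find their own way indoors, baffles may admit fewer, lowering the room count and inflating the trap's share without extra captures. Reports on this vary, so anyone extending the work to wild populations should check absolute trap and room counts. Here a fixed number starts beside the bed, and entry cannot differ. We will therefore compare the proportion of released females trapped by ordinary binomial regression, allowing for overdispersion between nights, and report a confidence interval. A clearly higher proportion with baffles will be read as improved capture.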